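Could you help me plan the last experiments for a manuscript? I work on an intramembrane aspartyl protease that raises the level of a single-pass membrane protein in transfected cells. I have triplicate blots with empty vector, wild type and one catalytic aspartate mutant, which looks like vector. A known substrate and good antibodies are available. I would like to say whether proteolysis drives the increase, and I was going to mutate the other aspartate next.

Include that mutant, but expect the same ambiguity. Both aspartates may help bind and protect an uncleaved protein, so losing either can remove two functions together.

1. Most importantly, add a PAL-motif mutant that keeps both aspartates. Confirm normal expression and localization, and no detectable cleavage of your known substrate.
2. Run all constructs together, including an active mutant altered near an aspartate to control for local disturbance.
3. Calculate the retained effect from normalized levels as (mutant − vector)/(wild type − vector). Give a confidence interval, because a nonsignificant difference does not establish equivalence.
4. Compare co-immunoprecipitation, adjusted for recovered target, using a related protease from the same compartment to check specificity.

Any inactive mutant scoring near one shows that proteolysis is unnecessary. If all score near zero yet bind normally, proteolysis is favored. If none retains binding or effect, you cannot decide, since PAL changes may also damage binding. Nobody knows how often aspartate mutants mislead, so let this panel determine your wording.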